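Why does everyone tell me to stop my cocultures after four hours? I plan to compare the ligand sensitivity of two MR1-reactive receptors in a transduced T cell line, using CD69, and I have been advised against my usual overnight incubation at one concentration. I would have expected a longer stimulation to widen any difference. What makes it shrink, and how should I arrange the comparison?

The cause is unsettled. CD69 may reach a plateau that lets the weaker receptor catch up, or the gap may be hidden only at saturating doses. The effect itself is clear: in a transduced line, MR1-reactive receptors about tenfold apart early on can look identical after overnight coculture at one dose. That early gap reflects signalling, and also appears in CD3ζ phosphorylation within minutes. Reading early works under either explanation. Titrate your ligand, harvest at about 4 hours with a 4-hour anti-CD3 control, and compare the doses that give equal CD69 fluorescence.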